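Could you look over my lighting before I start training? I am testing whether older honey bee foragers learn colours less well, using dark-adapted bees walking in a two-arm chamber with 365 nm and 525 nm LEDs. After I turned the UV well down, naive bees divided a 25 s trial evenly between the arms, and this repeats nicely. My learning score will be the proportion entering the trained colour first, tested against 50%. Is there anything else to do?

Yes, recalibrate on first entry, because your baseline is unlikely to be 50%. Bees seldom leave UV, so balancing time tends to weaken it until fewer go there. Expect only around a third to pick it first, which could make green training look successful without any learning. That figure may vary with the apparatus, and the explanation is not proven, so begin with your own videos.

1. Score their first entries and plot the fraction of bees in each arm every second. An early green lead that UV overtakes indicates cancelling biases.
2. Show each LED alone and compare the fractions leaving after entry.
3. For each age group, run several intensity ratios at the final test duration. Fit the fraction choosing UV first against log ratio and read off 0.5.
4. Verify that setting in fresh bees, requiring the confidence interval to lie within a margin chosen beforehand, such as 0.40 to 0.60.
5. Expect surplus time in UV. If that matters, switch colours or use measured control baselines, since further adjustment will probably just exchange biases.
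6. Give controls the same light exposures as trained bees, because exposure alone can lower preference.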